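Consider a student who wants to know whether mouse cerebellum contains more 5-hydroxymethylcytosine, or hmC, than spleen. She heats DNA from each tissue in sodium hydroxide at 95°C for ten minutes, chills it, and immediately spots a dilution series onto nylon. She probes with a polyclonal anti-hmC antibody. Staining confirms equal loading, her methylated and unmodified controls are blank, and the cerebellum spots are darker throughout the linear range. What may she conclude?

Recall when such a signal can mislead us. In duplex DNA, an antibody may recognize hmC well when the other strand of the CpG is methylated or hydroxymethylated, yet barely bind when it is unmodified. A blank methylated control would not reveal that preference. But look at her preparation. Hot alkali separated the strands before the antibody arrived, so there is no partner cytosine to influence binding. She should subtract background, normalize to loaded DNA and compare the spots as usual. Her cerebellum sample contains more hmC.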